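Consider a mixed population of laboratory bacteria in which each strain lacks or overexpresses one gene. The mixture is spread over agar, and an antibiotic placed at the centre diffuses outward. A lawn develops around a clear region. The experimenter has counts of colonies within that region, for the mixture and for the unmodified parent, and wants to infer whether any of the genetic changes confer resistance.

Suppose a cell must reach N descendants to be visible. With doubling time d, this takes roughly t = d × log₂N, ignoring lag. Taking N as a million gives about twenty doublings.

In the lawn, drug is scarce and d is short. Inside the zone, even a resistant cell may be partly inhibited. For illustration, a one-hour doubling time gives visibility within a day, whereas eight hours requires nearly a week. Neither the lawn nor drug-free growth reveals this second doubling time. Before t, the count is zero whether or not resistant cells exist, and replication cannot change that.

The endpoint must therefore suit the drug. For E. coli on supplemented minimal agar, 48 hours generally suffices, but sulfonamide plates should be scored at seven days, with earlier empty zones reported as inconclusive.

Waiting also admits background growth, so compute excess = library colonies − parent colonies on plates of equal age. The minimum wait is unknown. For unfamiliar drugs or media, follow this excess for at least a week and score when it plateaus.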